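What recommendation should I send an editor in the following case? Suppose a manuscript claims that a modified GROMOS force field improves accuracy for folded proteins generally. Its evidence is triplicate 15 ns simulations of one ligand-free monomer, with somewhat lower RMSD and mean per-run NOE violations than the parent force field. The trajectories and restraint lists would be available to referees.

Recommend major revision, with additional proteins as the central request. In short runs with related GROMOS force fields, the protein and even the initial velocities affect structural metrics more than the parameters do. The authors' error bars leave out variation between proteins altogether. Typical force-field differences are only tenths of an ångström in size-normalized RMSD and hundredths in NOE violations, the latter indistinguishable from noise.

I would ask for the following.

1. Simulate around five varied proteins, three times per force field, with an identical protocol. Show paired differences for RMSD, hydrogen bonds, surface area, secondary structure and NOE violations.

2. If the leader depends on the protein, try a broader benchmark. A reasonable analysis is a mixed-effects model with a fixed force-field term and random terms for protein and nested replicate. Apply false-discovery control to pairwise tests, and drop each protein in turn to check its influence. Give effect sizes, since metrics still trade off with dozens of proteins.

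3. Put pooled NOE scores beside the per-run ones. Over all analyzed frames of the equal-length replicates, compute R = ⟨r^−3⟩^(−1/3) from each interproton distance r. Total max(0, R − upper bound) and divide by the count of all reported NOEs. Short distances dominate this ensemble average, so scoring runs in isolation inflates violations when their conformations differ. Pooled scores enter the model without a replicate term.

4. Check whether one residue carries the worst violations. If the geometry suggests transposed ring hydrogens, my bet would be misassignment. Have them rescore it as ambiguous, with pseudoatom corrections, under both force fields and publish both scores. Disappearing violations would not settle the matter, since wider bounds also forgive a misoriented ring or unsampled flips. Spectra confirming the original assignment would turn me toward those explanations, and that verification is required if the ranking hinges on it.

An advantage that held across the proteins and metrics would move me to accept a provisional claim of improvement. With only this monomer, send it back for major revision.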